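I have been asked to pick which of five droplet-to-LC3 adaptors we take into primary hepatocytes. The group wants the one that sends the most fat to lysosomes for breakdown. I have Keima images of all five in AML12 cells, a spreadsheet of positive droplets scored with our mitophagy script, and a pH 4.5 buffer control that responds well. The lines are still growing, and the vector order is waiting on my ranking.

My ranking depends on detecting delivery equally well for all five. Forcing fat into lysosomes can weaken their acidification, so the best adaptor could be the most undercounted. The buffer control only shows that Keima responds when I supply the acid.

My main job is therefore to locate droplets independently of pH. For every adaptor, I will image Keima, neutral lipid and tagged LAMP1 in separate channels and score enclosure in three dimensions. Requiring LysoTracker would bring the bias back. Each adaptor also needs an expression-matched control unable to bind LC3, since perilipin domains can themselves increase storage.

I will segment on summed Keima channels, calculate background-corrected I560/I440, and plot the full distributions. My common starting cutoff will be the 99th percentile of droplet ratios in neutralized cells. In each line, I need the fraction above it among enclosed droplets (s), free droplets (b) and all droplets (p). The fraction inside lysosomes is then (p − b)/(s − b). If s is one half and b is negligible, the raw score misses half the delivered droplets. Where s nears b, I will use enclosure counts.

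Next I will estimate pH around enclosed droplets in each line against clamps spanning pH 4.5–7.5, avoiding brightness corrections that assume pH 4.5. Starving the cells would settle nothing, because it stimulates both acidification and autophagy.

Export matters too, since expelled fat escapes both my images and lysosomal breakdown. I will stain surface LAMP1 without permeabilization and measure triglyceride in cells and serum-free medium after about six hours. TRPML1 or SYT7 knockout should remove induced secretion by this route.

These concerns rest mainly on tethered cell lines and uncalibrated dyes, so my measurements must decide. If s is high throughout, simple thresholding will do. Otherwise I will rank on corrected residence, with export listed alongside, and confirm breakdown before ordering.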